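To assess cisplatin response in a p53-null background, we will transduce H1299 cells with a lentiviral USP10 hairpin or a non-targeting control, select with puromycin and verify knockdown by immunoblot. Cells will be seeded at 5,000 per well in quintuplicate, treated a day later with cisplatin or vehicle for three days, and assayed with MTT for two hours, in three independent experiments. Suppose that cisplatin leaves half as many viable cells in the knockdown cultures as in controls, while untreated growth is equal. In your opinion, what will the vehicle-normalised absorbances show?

MTT reports how much tetrazolium the cells in a well reduce to formazan, so it reflects viable cell number multiplied by reducing activity per cell. Dead cells contribute little, and cisplatin at ordinary culture concentrations does not appreciably generate or absorb the colour. If knockdown did nothing to survival, you would expect the two normalised curves to overlap.

The main way to hide a real difference is through the survivors. Cisplatin-arrested cells can enlarge and reduce more MTT each, making viability look higher than a count would. However, both cultures receive the drug, and knockdown survivors would need about twice the activity of control survivors to erase your effect. Nothing here suggests a difference that large, although modest compression is possible.

The vehicle wells could also approach confluence after four days from 5,000 cells, assuming a 96-well plate. That would understate the denominator and raise both treated percentages. Since untreated growth is equal, it should affect both arms similarly and largely preserve their ratio. A cell dilution series would confirm that the treated wells fall within the linear range.

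The hairpin might also silence other genes, but that bears on why the cells died. It would not alter how the assay registers the twofold difference you have specified. A second hairpin or rescue becomes relevant when you attribute the effect to USP10.

I expect the blank-subtracted, vehicle-normalised absorbance of the cisplatin-treated knockdown cultures to be roughly half that of the treated controls. For example, if controls read 0.6 of vehicle, knockdown should read about 0.3, perhaps slightly higher, with both vehicle groups set to 1. The assay should show the increased sensitivity clearly at any dose that leaves the signals comfortably above background.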